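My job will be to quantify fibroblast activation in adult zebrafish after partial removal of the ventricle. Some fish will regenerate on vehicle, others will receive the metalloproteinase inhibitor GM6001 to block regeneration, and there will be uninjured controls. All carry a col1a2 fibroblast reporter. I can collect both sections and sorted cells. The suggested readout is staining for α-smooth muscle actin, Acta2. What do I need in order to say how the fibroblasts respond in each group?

An Acta2 image records whichever cells contain that protein, whatever their identity. Vessel walls contribute because they contain smooth muscle. Fibroblasts in the resected adult zebrafish heart, however, respond without detectably inducing it. Under GM6001, non-vascular Acta2-positive cells do increase at day seven, but they lack the col1a2 reporter. With that stain alone, I would miss the normal response and then credit the drug's effect to fibroblasts without evidence.

So my main effort belongs in two other measurements. First, I'll count reporter-positive cells at days three and seven against uninjured hearts. Second, I'll measure the activation genes postnb and fn1a/b in fibroblasts and epicardium, the outer heart layer, collected together. During normal regeneration the cells become more numerous and these genes rise strongly. I won't identify fibroblasts from col1a2 RNA alone, since the inner lining makes it too.

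Next I need to see where Acta2 sits in my own material. I'll stain a few uninjured, injured and drug-treated hearts at day seven for Acta2, the reporter and nuclei. Vessel walls will show that the antibody worked, but I'll leave them out of the tally. About 650 cells per heart in the lower ventricle is a manageable number.

Should Acta2 rise mainly within labelled fibroblasts, I can use double-positive counts as an activation measure. Where it stays flat, I'll read postnb and fn1a/b before saying anything about inactivity. Where it rises outside the label, as I expect with GM6001, my first attempt at identification will use tcf21 for fibroblasts and epicardium, and fli1a for vessel and heart lining. Those cells probably aren't fibroblasts, though the reporter could miss some, and their origin, contractility and part in scarring remain open.

For any section I can't co-label, I'll write "Acta2+ cells of undetermined identity" and avoid "myofibroblast-like". I'll rest my activation claims on the reporter counts and the activation genes.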